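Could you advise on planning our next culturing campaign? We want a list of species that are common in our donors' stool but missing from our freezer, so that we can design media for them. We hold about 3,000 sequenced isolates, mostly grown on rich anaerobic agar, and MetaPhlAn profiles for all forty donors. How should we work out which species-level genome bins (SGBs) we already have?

You will be subtracting one list from another, which works only if both call the same thing by the same name. When lists are compiled by different criteria, a single item can appear under two names and look like two items, each missing from the other list.

That can happen if you label the freezer stocks solely by whole-genome similarity. MetaPhlAn relies on marker genes, and for some gut bins it consistently reports a different SGB from the nearest reference, even within one database release. Your wanted list would then be too long, and you could spend months pursuing an organism that you already own.

Start with FastANI against the SGB centroids from your profiles' release, treating best hits above 94% identity and 30% aligned fraction as tentative. Next, find out what MetaPhlAn calls them. Draw perhaps three to five genomes at random from every bin, including the convincing ones, and add all that missed the cutoff. That sample size is only a starting guess. Simulate tenfold coverage from each with ART at your stool read length, and profile exactly as you did the donors.

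Rename a bin when all its tested members return the same alternative, and test every member when answers are mixed. Let genomes below the cutoff take the profiler's label, leaving out any still unassigned. Subtract this corrected inventory from the donors' species to get your targets.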